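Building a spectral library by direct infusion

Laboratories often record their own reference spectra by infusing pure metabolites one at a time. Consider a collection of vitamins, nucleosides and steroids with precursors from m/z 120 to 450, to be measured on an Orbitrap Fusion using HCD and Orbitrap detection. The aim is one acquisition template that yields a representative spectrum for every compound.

Begin the template's fragment scan near m/z 85. A Fusion can underrecord fragments heavier than about five times the first mass, so the start of 50 that suits a Q Exactive risks distorting entries for precursors above roughly 250. Choosing 85 extends useful coverage to around 425. Capture lighter fragments in a second scan from 50 for compounds below 250.

Because findings vary among laboratories, first infuse a heavy standard at both starts, changing nothing else. Greater absolute intensity of its large fragments at 85 confirms the loss on your instrument.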